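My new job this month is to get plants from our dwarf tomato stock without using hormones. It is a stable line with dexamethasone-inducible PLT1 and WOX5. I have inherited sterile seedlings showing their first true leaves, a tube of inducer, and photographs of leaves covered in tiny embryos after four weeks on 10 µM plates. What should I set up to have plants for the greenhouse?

Repeating those plates is the obvious move, but it would give me another carpet of globular structures that never form cotyledons. I need embryos that mature, even if there are few, so I will supply dexamethasone at one spot and leave it out of the hormone-free agar.

I can gel 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride. The beads need over an hour in liquid Murashige and Skoog with vitamins, 20 g/l sucrose and 0.5 g/l MES at pH 5.8, followed by that medium plus 10 µM dexamethasone. My guess is a two-hour load, with one bead on top of each leaf until embryos show, around week four. Once they have cotyledons, I will move them to inducer-free medium. I am pencilling in shoots for week eleven.

Support for this is only qualitative, so I want solvent beads and a few leaves on the old plates alongside. My tally will be cotyledonary embryos and rooted plants per leaf. If globules still crowd and stall, I will try lifting the beads sooner.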